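A yeast geneticist would naturally assume that if extra tagged protein corrects a defect, extra normal protein will too. Sometimes only the version with an altered end works, for unknown reasons, and a blot confirming its presence cannot reveal this. Routine checks can pass while an attachment changes function.

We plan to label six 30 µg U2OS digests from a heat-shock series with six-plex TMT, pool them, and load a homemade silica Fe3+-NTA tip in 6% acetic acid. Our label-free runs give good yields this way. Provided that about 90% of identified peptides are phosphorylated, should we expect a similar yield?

Again, one form stands in for another, although added groups can change molecular contacts.

| Yeast | Enrichment |
|---|---|
| Altered protein end | TMT label |
| Correcting the defect | Binding the tip |
| Reassuring blot | Reassuring purity |

The direction differs, and must be learned: here the label reduces capture. Expect a lower yield, which purity cannot expose because it describes only what was retained.

TMT-labelled phosphopeptides tend to pass through Fe3+-NTA in 6% acetic acid. Equilibrate and load in 0.5%, near pH 3, which may help by reducing competition from the acid. Desalt and re-enrich a labelled pilot's flow-through and washes, then calculate E/(E+F) from each peptide's areas in the first and second eluates. Treat this recovery as optimistic, since it omits material that never binds.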